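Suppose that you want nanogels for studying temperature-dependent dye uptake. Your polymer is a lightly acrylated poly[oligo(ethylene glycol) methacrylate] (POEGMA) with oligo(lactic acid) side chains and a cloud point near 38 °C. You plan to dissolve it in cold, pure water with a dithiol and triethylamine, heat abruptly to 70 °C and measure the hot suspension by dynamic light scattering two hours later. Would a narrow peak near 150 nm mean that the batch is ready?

Such a peak arises because POEGMA chains collapse and aggregate above their cloud point, whether or not they are crosslinked. Particles made as planned dissolve at 25 °C, even after two hours hot. Delivering the reagents from tetrahydrofuran (THF) gives a similar hot size, but those particles survive cooling and swell to nearly three times their diameter. Thiol-acrylate bonds probably hold them together, although why the routes differ is unsettled.

In 1 mL of THF, combine 0.5 mg of polymer, catalytic triethylamine and 97 µL of a 0.97 g/L THF solution of 2,2′-(ethylenedioxy)diethanethiol. Drip this into 3 mL of vigorously stirred, pure water preheated to 70 °C, using a vented vessel in a fume hood. Omit salt, which enlarges the particles. Hold at 70 °C for two hours, letting the THF evaporate during the first.

Measure size and scattering intensity in pure water at 70 °C, at 25 °C and after reheating, alongside a dithiol-free control. Proceed to dye uptake when the batch swells and shrinks again while the control dissolves.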